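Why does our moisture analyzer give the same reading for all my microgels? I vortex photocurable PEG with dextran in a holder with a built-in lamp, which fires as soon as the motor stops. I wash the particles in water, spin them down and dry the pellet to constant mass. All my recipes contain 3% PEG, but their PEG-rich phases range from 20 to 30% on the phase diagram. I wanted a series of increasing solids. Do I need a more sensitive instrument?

Your analyzer is probably right. Those phase compositions apply at equilibrium, whereas vortexing appears to partly homogenize the phases and your lamp locks that state in. Solids then track total PEG, which you never changed.

Try 2.2, 3.7 and 5.2% PEG, with enough dextran to stay comfortably biphasic and mostly dextran-rich. Keep curing immediately, pack the pellets alike, fit solids against total PEG with an intercept, and interpolate. Expect a less than proportional rise. Few formulations support this rule, so confirm one interpolated recipe before relying on your line.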